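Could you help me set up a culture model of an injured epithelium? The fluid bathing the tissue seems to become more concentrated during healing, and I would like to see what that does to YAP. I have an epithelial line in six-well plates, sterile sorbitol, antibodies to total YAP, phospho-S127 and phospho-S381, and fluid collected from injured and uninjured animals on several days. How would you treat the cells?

Most people take 0.2 to 0.5 M sorbitol and assume that gentler stress does the same thing more weakly, but YAP's response can change sign. Those doses drive phosphorylation up, whereas about 0.1 M drives it down and boosts target transcription. Mouse colon healing from dextran sulfate sodium damage experiences only the latter level, so the standard recipe misrepresents it.

Start by putting your fluids through an osmometer. Subtract the uninjured value from the injured value for each day. That difference in mOsm/kg is roughly the sorbitol to add in mM. For a gap of 100, pipette 222 µL of 1 M sorbitol in medium onto 2 mL, give controls medium alone, and harvest at 20 minutes. Normalize both phosphosites to total YAP and check for CTGF and CYR61 induction.

Findings differ between groups and the turning point is unmapped, so also run 0, 0.05, 0.1, 0.2 and 0.4 M on equally dense wells for the same time. If phosphorylation falls, test the mechanism. Deleting OXSR1 should prevent the fall, and depleting NLK should not.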